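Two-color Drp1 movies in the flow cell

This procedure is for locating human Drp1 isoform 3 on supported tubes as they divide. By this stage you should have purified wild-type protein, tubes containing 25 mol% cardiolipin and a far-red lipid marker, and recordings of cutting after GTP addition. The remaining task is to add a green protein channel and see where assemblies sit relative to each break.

Test fluorescent Drp1 alone before mixing, because unlabeled protein can mask its defects.

1. Start with monomeric EGFP fusions or BODIPY-FL iodoacetamide, watching for aggregation. Standard Alexa 488 maleimide labeling essentially eliminates lipid stimulation.
2. Measure GTPase rates with and without cardiolipin liposomes, alongside wild type. Reject with-to-without ratios near one, which mean stimulation is lost.
3. Incubate with tubes for ten minutes and wash, since binding can fail too.
4. Image a passing probe, such as 0.5 µM C-terminal fusion with 0.5 µM unlabeled Drp1. GFP impairs either end and labs' results conflict, so check both.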